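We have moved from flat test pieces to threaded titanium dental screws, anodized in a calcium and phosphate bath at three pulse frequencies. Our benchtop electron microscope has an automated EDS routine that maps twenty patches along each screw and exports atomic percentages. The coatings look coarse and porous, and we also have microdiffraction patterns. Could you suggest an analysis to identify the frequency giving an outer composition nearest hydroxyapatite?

The usual analysis pools the maps and picks the Ca/P nearest 1.67, but averaging more patches cannot remove a systematic error. Rough coatings mapped from outside may read up to about 0.5 above their cross-sections, and threads add changing tilt. Each frequency can have a different offset, so the wrong one may come first.

Instead, cut screws lengthwise through the axis, set them in conductive resin, and polish to a colloidal silica finish. Choose matching thread positions where the coating edge has survived. At 12 kV, make three or more line scans per frequency, perpendicular to the local surface and preferably on separate screws.

In each profile, find where calcium and phosphorus drop into resin and select the 2 µm just inside. Discard voids, and trim the interval wherever it enters the titania-rich layer. Use 0.5 µm if the coating is only about 1 µm thick. Divide average calcium by average phosphorus, both in atomic percent.

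Present means and scatter beside the map values, because polishing may leach calcium salts. Validation is sparse, so see whether microdiffraction supports the resulting order.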